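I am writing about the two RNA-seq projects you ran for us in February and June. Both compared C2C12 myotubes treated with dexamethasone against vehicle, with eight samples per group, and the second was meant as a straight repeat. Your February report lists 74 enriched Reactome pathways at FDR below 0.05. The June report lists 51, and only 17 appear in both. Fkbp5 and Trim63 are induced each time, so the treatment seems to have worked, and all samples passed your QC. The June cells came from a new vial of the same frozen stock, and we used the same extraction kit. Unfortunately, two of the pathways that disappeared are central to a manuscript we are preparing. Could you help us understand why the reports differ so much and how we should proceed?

The reports may disagree more than the experiments do. We should check four explanations:

1. The analysis may have changed. A different Reactome release, gene filter or ranking method can alter the list considerably, so we should first rerun both datasets through one pipeline.
2. Pathways may have slipped just past the cutoff. Plotting all February enrichment scores against June's will show whether the effects still agree.
3. June's response may differ through myotube maturity, serum lot or dexamethasone potency. We should compare fold changes, including Fkbp5 and Trim63, and Myog and Ckm levels in controls.
4. If we used sample-permuting GSEA, very similar replicates could let a few abundant genes create false hits. If dispersions are low and gene scores fan out as counts rise, we should rerun both with unweighted preranked GSEA, cross-checking with CAMERA for gene correlation.

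If your two pathways show similar effects in both runs, report a combined analysis with experiment as a covariate, alongside the separate results. If they are flat or reversed in June, test their leading genes by qPCR in a fresh differentiation before relying on them.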